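Two things that land at the same place on a measuring scale are usually recorded as one. A large circular plasmid, once cut open, can migrate onto the gel band of a similarly sized linear plasmid. Confirming the linear one doesn't exclude its companion, which takes sequencing and a probe of its own to find.

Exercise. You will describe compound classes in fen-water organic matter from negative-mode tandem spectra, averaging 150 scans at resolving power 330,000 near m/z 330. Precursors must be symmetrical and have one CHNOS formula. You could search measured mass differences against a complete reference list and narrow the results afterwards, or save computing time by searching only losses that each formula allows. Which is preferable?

Solution. Each precursor is defined by one position, which close neighbours can share. The 1 mDa peak is the gel band, and the assigned formula is the known plasmid. Searching only permitted losses amounts to probing only for that plasmid, so companions would be missed and their signal put in the wrong class. A loss is less specific than a probe, however, and can only flag a candidate.

Choose the complete search. Neither symmetry nor a unique formula excludes unresolved ions with P, Cl or F, least of all under CHOS assignments. Check that the list covers these elements, begin with a ±0.2 mDa tolerance, and review conflicting matches before narrowing anything. Test for chance with decoys and altered tolerances. Reassign peaks with persistent conflicts using the additional elements, and infer classes only for consistent precursors.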